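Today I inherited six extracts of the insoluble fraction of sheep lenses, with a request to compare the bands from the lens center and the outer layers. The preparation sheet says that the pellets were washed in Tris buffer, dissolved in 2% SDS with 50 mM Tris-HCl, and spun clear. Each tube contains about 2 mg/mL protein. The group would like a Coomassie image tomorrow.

The usual approach is to add sample buffer, heat, and run without stopping, and its weakness with stubborn pellets is that they are often dissolved in guanidinium chloride. That salt precipitates dodecyl sulfate and disturbs stacking. For such extracts, I would match everything at about 3 M, run at 80 V until precipitate appeared and the dye entered the stacking gel, then switch off to flush the wells and renew the buffer.

These pellets, however, were dissolved in SDS and Tris, and guanidinium appears nowhere in their preparation. Nothing here should drop the detergent out of solution or overload the lanes with salt. Interrupting the run would gain me nothing, and neither would a cleanup.

I will therefore follow our ordinary routine. I will match the protein concentrations, add one volume of reducing 5× Laemmli buffer to four of extract, heat, and load about 15 µg per lane beside a ladder. The gel can run until the dye nears the bottom, and I will stain it this afternoon and destain overnight.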